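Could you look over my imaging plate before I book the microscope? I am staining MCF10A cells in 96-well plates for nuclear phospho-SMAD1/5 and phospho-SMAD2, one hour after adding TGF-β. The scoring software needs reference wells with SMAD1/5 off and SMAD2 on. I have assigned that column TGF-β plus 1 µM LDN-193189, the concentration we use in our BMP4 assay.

Give those wells 0.125–0.25 µM SB-431542 as well. Although 1 µM LDN-193189 silences BMP4 signaling, it leaves some TGF-β-induced phospho-SMAD1/5, so your software would score real signal as zero. Inhibited ACVR1 may still offer SMAD1/5 to TGFBR1, though this is unproven. Light TGFBR1 inhibition clears the leftover signal and largely spares SMAD2.

On a pilot plate, hold LDN-193189 constant and vary SB-431542. Use the smallest dose at which nuclear phospho-SMAD1/5 matches unstimulated wells while phospho-SMAD2 still resembles wells given only TGF-β.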